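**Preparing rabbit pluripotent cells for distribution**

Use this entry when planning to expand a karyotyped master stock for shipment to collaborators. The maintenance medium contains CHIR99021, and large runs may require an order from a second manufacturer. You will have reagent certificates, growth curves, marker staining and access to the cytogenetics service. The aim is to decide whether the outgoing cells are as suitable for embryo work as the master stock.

The usual way to accept replacement CHIR99021 is to match the purity and confirm normal growth, but both checks can miss serious chromosome changes. In rat ES cells in 2i, a different source can make half or more of the cells aneuploid within a few passages. The effect isn't established in rabbit cells or at other doses, so we check for it on our own line.

1. **Keep production in the proven product.** This matters most, because it keeps shipment cells away from untested material. Reserve some inhibitor and unexposed vials.
2. **Write down your limits.** Fix the minimum euploidy and the unacceptable drop now, so the results cannot sway them.
3. **Divide one unexposed, karyotyped vial between the products.** Use the line's normal dose and otherwise identical medium, so that only the source differs. The rat conditions are 3 µM CHIR99021 with 0.5 µM PD0325901.
4. **Passage both at least three times.** Three 48-hour passages can reveal the effect in rat cells. Follow the rabbit line's own schedule.
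5. **Karyotype about 55 metaphases each on coded slides.** Coding limits scoring bias. This number should usually reveal a 25-point fall in euploidy, though it cannot show the cause.
6. **Calculate a 95% interval, since small counts are noisy.** With euploid fractions p₁ (old) and p₂ (new) from n₁ and n₂ spreads, use (p₁ − p₂) ± 1.96 × √[p₁(1 − p₁)/n₁ + p₂(1 − p₂)/n₂].
7. **Log supplier and lot.** Which of them carries the risk is unsettled, so consider testing new lots too.
8. **Resolve doubtful outcomes.** Two poor cultures suggest a shared problem, so inspect the stock, common reagents and spreads. An inconclusive interval calls for another thaw and more metaphases.
9. **Decide.** After a clear fall, reject the product and replace exposed cultures from unexposed stock, as recovery cannot be assumed. Accept it only if euploidy reaches your minimum and the interval excludes the drop you specified.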